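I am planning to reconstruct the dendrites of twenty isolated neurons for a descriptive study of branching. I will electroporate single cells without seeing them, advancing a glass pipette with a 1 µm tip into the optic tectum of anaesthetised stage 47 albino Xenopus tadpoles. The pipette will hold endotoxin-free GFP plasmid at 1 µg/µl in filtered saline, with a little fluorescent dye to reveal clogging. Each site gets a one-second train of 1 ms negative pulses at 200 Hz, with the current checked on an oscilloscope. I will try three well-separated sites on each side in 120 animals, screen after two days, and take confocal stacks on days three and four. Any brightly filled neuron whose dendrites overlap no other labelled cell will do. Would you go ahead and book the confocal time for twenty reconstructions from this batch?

Six sites in each of 120 tadpoles gives you 720 attempts, so twenty reconstructions require a usable neuron from just under 3% of them. Working blind means many attempts will fail, but the tectal cell bodies are densely packed, and a pipette tip in that layer will usually be close to one. As a deliberately cautious calculation, if one site in ten gives expression and half of those are lost to overlap, dimness, glial labelling or death, you still have 36 neurons.

A fault shared by every attempt would matter more than bad luck, because numbers would not rescue you. Here the likely ones are covered. Negative pulses drive negatively charged DNA out of the pipette, and a micron tip with a brief, rapid train confines the field to about the scale of a cell body. The plasmid is clean and amply concentrated. The dye will reveal a blocked tip, and the oscilloscope will show a broken circuit or a sudden change in resistance, so you should not work through the batch unaware that delivery has stopped.

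Will the labelled cells be traceable? Two days is enough for GFP to become visible, and a further day or two helps it fill fine branches. Albino tadpoles at this stage are transparent enough for confocal imaging of the tectum. Some sites will label clusters, but the sites are well separated and your screen lets you discard those before imaging. The arbors will still be growing, so your description will apply to young neurons at those ages, which suits a descriptive study. You also need no particular cell type, so there is no further selection to shrink the yield.

I cannot predict your exact success rate, which depends partly on your hands and pipettes, but the margin is wide and I think twenty is very likely. Yes, book the confocal for days three and four and go ahead with this batch as you have planned it.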